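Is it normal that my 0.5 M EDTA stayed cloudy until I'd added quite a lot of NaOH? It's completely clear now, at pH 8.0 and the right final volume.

Yes, that's completely normal. EDTA dissolves poorly until the pH approaches 8, and it acidifies the solution as it dissolves, so the disodium salt takes roughly 20 g of NaOH per litre of 0.5 M stock, and the free acid takes considerably more. Yours is ready to use and will keep at room temperature.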